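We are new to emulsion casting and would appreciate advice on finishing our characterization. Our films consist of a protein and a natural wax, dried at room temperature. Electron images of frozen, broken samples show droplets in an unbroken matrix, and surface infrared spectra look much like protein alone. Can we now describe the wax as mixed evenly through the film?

Both results can occur in a layered film. Broken surfaces reveal contours far better than composition, and surface wax does not always give a distinct carbonyl peak. I would proceed as follows.

Put most of your effort into seeing the lipid directly. Dissolve Sudan III in the melted wax, prepare films normally and cut cross-sections. Under differential interference contrast at around 200×, see whether color collects at the upper and lower edges. Keep a lipid-free section nearby, because edges produce optical effects of their own.

Meanwhile, let leftover emulsion sit beside the films until they are dry. Creaming signals separation, although wax may still finish on the bottom of a film. Accordingly, search multiple SEM fields on both sides, at 1000–2500×, for crusts or coated particles. Wetting, gloss and vapor permeability offer secondary support.

Your description holds if the color is even and the surfaces bear it out. Bands alongside your droplets indicate partial stratification. There is too little evidence to say how often that happens, so either outcome is plausible.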